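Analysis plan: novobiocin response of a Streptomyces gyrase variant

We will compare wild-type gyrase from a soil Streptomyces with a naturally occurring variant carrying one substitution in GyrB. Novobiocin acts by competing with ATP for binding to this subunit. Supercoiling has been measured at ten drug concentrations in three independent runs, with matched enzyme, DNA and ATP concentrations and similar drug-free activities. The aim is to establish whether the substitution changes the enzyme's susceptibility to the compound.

We will classify the variant by its supercoiling IC50. Half-maximal concentrations can conceal resistance to drugs that stabilise cleavage complexes, since maximal DNA breakage may collapse while potency appears intact. Novobiocin inhibits catalysis by blocking ATP binding and does not work by trapping broken DNA, so cleavage plateaus have no bearing on this comparison.

We will fit each inhibition curve and report IC50(variant)/IC50(wild type), with a confidence interval from the independent runs. A ratio close to one will indicate retained sensitivity, and a clearly raised ratio will indicate biochemical resistance.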